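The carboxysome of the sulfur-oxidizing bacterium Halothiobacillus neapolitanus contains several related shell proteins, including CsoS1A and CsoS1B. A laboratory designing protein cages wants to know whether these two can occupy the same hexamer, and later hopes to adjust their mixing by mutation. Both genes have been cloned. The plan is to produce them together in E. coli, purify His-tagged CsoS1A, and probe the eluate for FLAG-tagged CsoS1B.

The tag positions should be chosen by experiment before any mutants are made. Tagging both C-termini is customary, but it can make real co-assembly hard to detect. Synechocystis CcmK4, for example, appears to be proteolysed when tagged there, and it reports association best with N-terminal His and a C-terminally FLAG-tagged CcmK3. That arrangement rests on qualitative evidence and may not transfer to other species.

First express each subunit alone, tagged at either end, and look for extra bands and insolubility. Retain insoluble constructs, since a partner may rescue them.

Next comes the decisive step, which is to co-express all four bait and partner arrangements in parallel: N/N, N/C, C/N and C/C. Give each gene its own T7 promoter and terminator, grow at 37°C, and induce with 0.2 mM IPTG for three to four hours. Include His-tagged CsoS1A with FLAG-tagged CsoS1A to show the signal from efficient mixing.

Adopt the arrangement with intact, abundant bait and the strongest partner band. An eluate that lacks bait says nothing about whether the subunits are compatible.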